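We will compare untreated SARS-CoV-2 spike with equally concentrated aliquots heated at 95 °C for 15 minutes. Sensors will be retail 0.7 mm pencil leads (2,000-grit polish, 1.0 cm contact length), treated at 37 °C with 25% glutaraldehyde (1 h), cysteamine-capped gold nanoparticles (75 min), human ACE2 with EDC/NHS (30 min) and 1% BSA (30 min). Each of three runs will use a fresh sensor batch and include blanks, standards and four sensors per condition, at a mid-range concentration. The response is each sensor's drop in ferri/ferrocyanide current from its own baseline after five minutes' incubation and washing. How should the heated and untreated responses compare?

Your readout responds to anything that hinders ferri/ferrocyanide from reaching the electrode, so it reports ACE2 binding only if that is what keeps protein there through the wash. ACE2 recognises the folded receptor-binding domain, and 15 minutes at 95 °C should largely and irreversibly unfold and aggregate full spike. The isolated domain can refold more readily, but recovery within the whole protein should be limited.

The heated aliquot still contains protein, and sticky aggregates could block the surface without recognising ACE2. To erase the difference, though, they would have to deposit about as effectively as receptor-captured spike, in five minutes, from dilute solution, on a BSA-blocked and washed surface. A small residual signal is more likely. If the sensors had no functional ACE2 at all, both samples would respond much as they do on sensors made without it, so a few such sensors would identify any residual as adsorption.

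Hand-polished leads and fresh coatings will also vary in area and receptor loading. However, each sensor has its own baseline, and each batch carries both conditions plus standards. A more sensitive batch will scale both responses together. Variation among sensors within a batch would have to approach the whole mid-range signal to hide the effect, which is unlikely if the standards give a usable curve.

I expect untreated spike to give a clear current drop and heated spike a much smaller one, near or somewhat above the blank, with the same ordering in all three runs. Read that as a loss of spike available to bind ACE2, even though both aliquots started with the same amount of protein.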